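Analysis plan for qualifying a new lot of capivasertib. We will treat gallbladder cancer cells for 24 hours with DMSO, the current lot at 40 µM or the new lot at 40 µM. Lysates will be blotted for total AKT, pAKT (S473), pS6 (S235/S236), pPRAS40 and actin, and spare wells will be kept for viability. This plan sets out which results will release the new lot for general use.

Release will rest on downstream phosphorylation. In these cells, this exposure lowers total AKT signal and pS6 and raises pAKT without significant viability loss, so demanding an unchanged AKT band could fail a good lot.

We will first run three independent pilots of the current lot against DMSO, with viability alongside. These will fix our numerical limits and confirm how total AKT and pAKT move. Each band will be expressed as:

Fold change = (band/actin with drug) / (band/actin with DMSO).

Actin will also decide whether loading is even. We will not score potency from pAKT/total AKT alone, since halving total AKT doubles that ratio without any gain in pAKT. One suspicion is that the cells really lose AKT protein, but we will record only a weaker signal unless a second antibody, binding away from the phosphorylation sites, agrees.

Our first try at a rule, to be tuned on the pilots, permits lower total AKT without demanding it. We will release the lot if evenly loaded lanes show both pS6 and pPRAS40 reduced to within the pilot limits.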